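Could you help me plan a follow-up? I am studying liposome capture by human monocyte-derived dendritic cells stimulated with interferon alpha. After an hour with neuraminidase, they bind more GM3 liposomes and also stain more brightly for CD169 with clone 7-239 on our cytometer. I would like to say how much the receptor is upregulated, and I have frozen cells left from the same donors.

Most people would start by reporting the 7-239 fold change as upregulation, trusting a nanomolar antibody to displace weakly bound sugars. However, sialic acids on the same cell can mask CD169 from this clone, plausibly because they are tethered so densely nearby. Expect neuraminidase to increase its staining even if receptor number stays constant.

The most important addition is clone 7D2, whose staining changes little on desialylation. Both clones recognize the terminal domain and block ligand binding, so you cannot choose a substitute by those properties.

1. Divide each donor's cells between buffer and Clostridium perfringens neuraminidase at 0.4 U/ml for one hour at 37 °C. Verify that MAL-II lectin staining falls.
2. Titrate both antibodies on both preparations. A plateau on untreated cells can still leave receptors unlabeled.
3. Stain with 7-239 for accessibility and 7D2 for approximate abundance. Give every probe its own tube, since probes can compete with or enhance one another.
4. Subtract background from each median, then calculate R = treated/buffer for each clone. R(7-239)/R(7D2) is your uncalibrated unmasking index.
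5. Repeat the GM3 liposome measurement, confirming that binding rises and that blocking CD169 prevents it. Do not divide it by 7-239 staining, which would cancel part of the effect.

If the index is reproducibly above one and 7D2 barely moves, report greater access to a similar amount of receptor. If both clones rise substantially, measure abundance by surface biotinylation and immunoblotting before claiming upregulation.

The evidence for this behavior is limited to an overexpressing cell line, with stable abundance inferred from other probes. Your primary cells need their own validation, so establish the size of the shift across donors. Cells with little masking may show none. It is also unknown whether extra antibody or longer staining removes the difference, so do not rely on either.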